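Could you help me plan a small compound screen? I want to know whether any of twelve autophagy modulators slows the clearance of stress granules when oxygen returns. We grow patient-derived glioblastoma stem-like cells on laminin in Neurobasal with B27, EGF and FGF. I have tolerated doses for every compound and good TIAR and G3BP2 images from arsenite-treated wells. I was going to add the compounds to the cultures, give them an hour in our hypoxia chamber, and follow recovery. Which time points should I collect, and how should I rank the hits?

Move the cells into pyruvate-free medium an hour before hypoxia, and confirm that they form granules before you screen anything. Neurobasal contains about 0.23 mM sodium pyruvate, which can prevent hypoxic granules and leave you with no clearance to measure. Antioxidant-free B27 would not remove it, and your arsenite images validate only the staining.

1. Pilot your usual medium, serum-free high-glucose DMEM with glutamine and no pyruvate, and that DMEM plus 1 mM pyruvate, each with and without hypoxia. The add-back distinguishes pyruvate from the loss of supplements. This check matters because the evidence covers few cell lines. Look for granules in roughly half the cells or more, and take the shortest exposure that works while normoxic wells stay negative.
2. For the screen, rinse into the pyruvate-free DMEM and add compound or vehicle at that moment. Handle normoxic plates identically.
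3. An hour later, take off half the volume. Flush with 95% nitrogen and 5% CO2 for ten minutes to get below 1% oxygen. Allow one hour altogether, reflushing halfway, unless the pilot suggests otherwise.
4. Fix one plate the moment you open the chamber, and others after 15, 30, 60 and 120 minutes. Vehicle wells should clear within about half an hour.
5. Score cytoplasmic foci containing both TIAR and G3BP2 in about ten fields and at least 100 cells per condition, in triplicate. Record percent positive and granules per positive cell.
6. Rank compounds by percent positive at 60 minutes divided by percent positive at time zero, compared with vehicle. Examine separately any that alter initial formation or induce granules in normoxia.

Finally, retest your hits in growth medium and state its pyruvate content. Some drug effects survive there, since pyruvate need not prevent the persistence that raloxifene causes with hypoxia.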